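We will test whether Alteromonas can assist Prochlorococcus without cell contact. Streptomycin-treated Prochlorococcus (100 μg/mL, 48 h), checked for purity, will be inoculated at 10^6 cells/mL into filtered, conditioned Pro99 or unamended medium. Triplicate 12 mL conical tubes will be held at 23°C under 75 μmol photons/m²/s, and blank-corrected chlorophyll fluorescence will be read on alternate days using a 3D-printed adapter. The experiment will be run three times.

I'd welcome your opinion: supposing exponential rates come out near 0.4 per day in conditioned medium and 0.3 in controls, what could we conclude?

Conditioning can remove things from a medium as well as add them. Prochlorococcus lacks catalase, and Alteromonas readily destroys hydrogen peroxide, so the filtrate could support faster growth simply by being less toxic. Would that undermine the result? It would if you were claiming a secreted growth factor, but your question is whether help requires contact, and detoxifying the medium beforehand is help without contact.

The comparison suits that question. Both arms share the streptomycin-treated inoculum, tubes and adapter, and a constant proportional difference in fluorescence would not alter an exponential slope. Rates of 0.4 and 0.3 per day correspond to doubling times of about 1.7 and 2.3 days, producing a roughly twofold gap after a week of exponential growth.

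If the difference holds across the three runs, you can conclude that Alteromonas-conditioned medium speeds Prochlorococcus growth by about a third under these conditions, so at least part of the helper's benefit needs no cell contact. Whether it comes from something supplied or something removed is the next question.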